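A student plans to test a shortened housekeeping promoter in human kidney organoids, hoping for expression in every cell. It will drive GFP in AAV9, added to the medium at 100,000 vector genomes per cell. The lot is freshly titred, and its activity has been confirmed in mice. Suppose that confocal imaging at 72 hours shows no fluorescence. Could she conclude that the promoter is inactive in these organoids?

A dead stock is the customary suspect, but the titration and activity check make that unlikely.

More important is that her readout requires two successive events, delivery and expression, and delivery has been validated only in a different system. Success in an animal often fails to carry over to cultured cells. A message that never arrives then looks exactly like one that arrives and goes unread.

Here the promoter would take the blame for the capsid. AAV9 transduces only a few percent of human renal epithelial cells in culture, and organoids can remain dark even with a sound cassette. She might discard a good promoter and spend months designing replacements that fare no better.

She should start with AAV6, which on the limited evidence available gives fluorescence almost throughout kidney organoids under these conditions. First she should package a proven GFP cassette in AAV6, AAV2 and AAV9, apply each at 100,000 vector genomes per cell, and compare them with untransduced organoids at 72 hours. If AAV6 gives the expected coverage, she can test her promoter in it alongside the proven cassette. Only darkness beside that bright control would count against the promoter.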